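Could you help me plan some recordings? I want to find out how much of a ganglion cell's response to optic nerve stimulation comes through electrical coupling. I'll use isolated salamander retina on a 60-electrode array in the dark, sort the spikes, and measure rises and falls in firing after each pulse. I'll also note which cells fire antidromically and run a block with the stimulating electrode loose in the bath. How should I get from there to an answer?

Most people would start by counting every delayed response as coupling, provided the cell had no antidromic spike and the bath shock did nothing. Neither observation establishes a network origin. A gap-junction blocker removes the long suppression in most cells yet leaves the brief excitation, so that count risks overstating coupling. The shock might change the cell's own excitability, although this has not been demonstrated. Give each phase its own test.

1. Leave about 5 mm of nerve and draw the tip into a suction electrode. In darkness, give 100–200 bipolar pulses of 10–50 V and 0.02–0.5 ms, at intervals of 1–1.5 seconds.

2. Keep cells with spontaneous rates above 1 Hz, so that a fall is visible. A minority will qualify. Expect excitation in roughly a third of those and suppression in a fifth.

3. Set bin edges at 0, 10, 20, 40, 80, 160, 320 and 640 ms. Test each bin's rate against the 320 ms before the pulse, with 10,000 bootstrap resamples and a Bonferroni-corrected level of 0.05. Treat a first-bin rise as antidromic, bearing in mind that the artifact covers the earliest milliseconds.

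4. Repeat on the same cells in 100 µM meclofenamic acid. This comparison matters most. If suppression alone goes, coupling is unlikely to be the whole explanation for excitation, and you should confirm uncoupling and try glutamate blockers before calling it intrinsic. If both phases go while antidromic spikes and baseline firing hold up, consider coupling for both. If suppression stays, verify the block independently before interpreting the recording.

5. In a separate run, score both phases before and during 100 µM picrotoxin plus 1 µM strychnine to see what requires inhibition.

Report suppression that needs both coupling and inhibition as circuit feedback, and report excitation separately, according to its own drug results.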